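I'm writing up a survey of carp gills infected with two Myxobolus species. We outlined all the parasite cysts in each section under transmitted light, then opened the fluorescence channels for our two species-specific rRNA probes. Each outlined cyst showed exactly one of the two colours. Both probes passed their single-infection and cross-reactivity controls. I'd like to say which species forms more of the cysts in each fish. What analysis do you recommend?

A quick percentage can exaggerate one species when the other's probe leaves parasites dark, because those parasites drop out of the total. Clean controls do not exclude this, which is why such counts normally need checking against a genus probe on a neighbouring section. In your gills, though, the cysts were located independently of fluorescence, and every one received a single label. You already know the total, and nothing is unassigned. Go ahead with A/(A + B), where A and B are the two cyst counts, and give each fish's share with its sampling uncertainty.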